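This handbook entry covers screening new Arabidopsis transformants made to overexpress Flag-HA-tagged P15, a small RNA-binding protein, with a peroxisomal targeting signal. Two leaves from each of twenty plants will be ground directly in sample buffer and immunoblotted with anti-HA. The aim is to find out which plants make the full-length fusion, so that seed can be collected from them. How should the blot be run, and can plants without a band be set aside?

Run an ordinary immunoblot with equal amounts of total leaf extract, and select the plants by their bands. This fusion can be misleadingly faint when the sample is purified peroxisomes, where it may be barely detectable despite delivering its small RNA cargo. Here the sample is whole leaf and the question is expression. The fusion remains abundant in the total extract of overexpressing plants, so the usual reading applies.

1. Collect leaves of similar age and size from every plant, and label each plant to match its tube. Comparable tissue makes the lanes comparable.
2. Include an untransformed plant, which reveals any bands that the antibody gives without the transgene. Add a known HA-tagged sample if one is available, to show that detection is working.
3. Grind each sample in the same volume of buffer per weight of tissue, heat it promptly, and spin out the debris. Prompt denaturation limits protein breakdown in the tube.
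4. Load equal amounts beside a size ladder, on a gel suited to small proteins. The ladder lets you distinguish the full-length fusion from fragments.
5. Transfer the proteins and stain the membrane for total protein. This shows whether an empty lane simply reflects poor loading or transfer.
6. Block, probe with anti-HA, and take an exposure that does not saturate the strongest lanes, so that expression levels can be ranked.
7. Score a plant as expressing if it has a band of the expected size that the untransformed control lacks. Repeat any sample whose lane was poorly loaded.

No organelle purification, RNA probing or extra loading is needed to answer this question. Set aside plants that give no band in a properly loaded lane, and collect seed from several independent plants with a clear full-length band.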